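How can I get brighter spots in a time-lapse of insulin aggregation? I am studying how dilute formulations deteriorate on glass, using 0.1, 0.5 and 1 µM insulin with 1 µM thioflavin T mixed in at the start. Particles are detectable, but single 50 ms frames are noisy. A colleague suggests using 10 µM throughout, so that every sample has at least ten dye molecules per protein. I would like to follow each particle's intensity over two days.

Get the extra signal from your imaging and leave the dye low. Thioflavin T does not need to outnumber the protein, and anything that binds assembling molecules can alter their assembly. Your colleague's 10 µM is enough to inhibit dilute full-length p53, whose aggregates can be seen without significant interference at 1 µM, even when protein and dye are equimolar. You might gain brightness while losing the events you want to follow.

At each time point, record roughly 50 of your frames and average them. Bandpass filter the average to find particles. For each particle, sum (I − B)/B across its pixels, with I being the pixel intensity and B the background.

The 1 µM figure comes from a single protein with mostly amorphous aggregates, so confirm it for insulin. Using your most dilute sample that still aggregates, run 0, 0.5, 1, 5 and 10 µM dye side by side. Adjust them to a common dye level just before the final images. Then use the least dye that permits tracking and reproduces the counts, sizes and intensities of insulin incubated alone.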